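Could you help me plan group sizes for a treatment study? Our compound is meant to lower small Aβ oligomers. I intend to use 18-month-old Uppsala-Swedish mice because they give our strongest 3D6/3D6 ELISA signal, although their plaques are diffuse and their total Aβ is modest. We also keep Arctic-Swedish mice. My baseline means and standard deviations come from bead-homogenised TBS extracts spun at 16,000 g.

Diffuse plaques combined with a 16,000 g spin make that baseline doubtful. Much of your signal may be dispersed plaque, which could hide a real fall in small oligomers. Dense cores mostly pellet, so Arctic-Swedish mice can read lower here yet higher after 100,000 g. Evidence for this reversal is limited, so check both lines. Spin part of each extract at 100,000 g, assay both parts, and calculate the sedimentable share, 1 − C100/C16, from their concentrations. Choose your line and calculate group sizes from the 100,000 g means and standard deviations.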